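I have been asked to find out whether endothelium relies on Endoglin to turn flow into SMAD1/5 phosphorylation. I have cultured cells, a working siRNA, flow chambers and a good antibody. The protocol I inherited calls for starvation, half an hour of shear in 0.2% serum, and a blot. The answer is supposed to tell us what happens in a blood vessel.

Serum is where the cells get BMP9 and BMP10, so diluting it removes the ligands this response runs on. If I multiply 0.5–15 ng/mL BMP9 by 0.002, I get just 1–30 pg/mL, and ALK1 needs about 50 for half-maximal activity. A co-receptor that captures ligand could look indispensable there while being dispensable in blood.

My main cultures will therefore stay in complete medium with 20% serum, never starved, static controls included. Vessels feel flow continuously, so I need lysates at 24 hours as well as 30 minutes. I'll use 1 and 30 dyn/cm², ramping up for the long high-shear runs, and compare knockdown with control within each condition. The inherited protocol becomes a side comparison.

I expect knockdown to blunt the starved response, leave the early rich-medium response intact, and raise pSMAD1/5 by the next day. That picture rests on limited culture work, unconfirmed in vessels. I'll check it by adding BMP9 back to low serum, and by seeing whether the ligand trap ALK1-Fc, at 50 ng/mL, removes the late excess.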